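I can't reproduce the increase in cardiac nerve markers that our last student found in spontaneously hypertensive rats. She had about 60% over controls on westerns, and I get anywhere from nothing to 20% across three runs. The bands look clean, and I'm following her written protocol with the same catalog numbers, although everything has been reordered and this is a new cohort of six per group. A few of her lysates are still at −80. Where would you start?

Run her lysates beside yours on one gel, with hypertensive and control samples from both cohorts. Remeasure protein together, load within the linear range and normalize to total protein, since housekeeping proteins can shift with hypertrophy.

- If hers show the increase and yours don't, the difference is in the animals or sampling, which is my best bet. Compare age, sex, supplier and blood pressure, because hyperinnervation varies with age and Wistar Kyoto controls differ between vendors. Ask exactly which region she took, as atria and base are richer in nerves than apex. If those match, re-extract with fresh buffer.
- If neither set shows it, suspect detection or analysis, especially a new antibody lot. Try any surviving old aliquot or an independent antibody, and reanalyze her raw images for saturation and normalization effects. Weak or degraded bands in her samples would make this result inconclusive.
- If both show it, your earlier runs probably compressed the difference, so keep the new loading and normalization.

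Her lysates are scarce, so first run a dilution series of yours, around 5 to 40 µg, and aliquot hers at the first thaw.

If one of your markers is PGP9.5 (UCHL1), don't read that band as innervation, even in controls. Cardiomyocytes make most of it in mouse ventricle and may in rats too, so your cohorts could differ in muscle expression.

With six per group, her 60% could also overestimate a modest real effect. If the blots don't settle it, or the increase rests on PGP9.5, measure tyrosine hydroxylase fiber density blind in matched sections.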